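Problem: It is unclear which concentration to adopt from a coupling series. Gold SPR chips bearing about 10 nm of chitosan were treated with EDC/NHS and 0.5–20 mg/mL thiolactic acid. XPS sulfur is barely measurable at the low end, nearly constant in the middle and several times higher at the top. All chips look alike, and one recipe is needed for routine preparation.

Likely cause: The late rise may mark stripping of the chitosan as surplus thiol attaches to gold. Selecting the highest reading would then select a ruined chip. Support for this mechanism is indirect, so confirm the damage on your samples.

Remedy:

1. Rule out acid dissolution by checking that the pH is about 6.5 with every reagent added.
2. Make the decisive comparison, which is dry thickness and Au 4f against a chip that saw only buffer. Eliminate concentrations that thin the film. Thinning with increased gold indicates detachment, and both precede detectable gold-bound sulfur.
3. Resolve S 2p into thiolate (162 eV), thiol or disulfide (164 eV), and oxidized sulfur or MES (168–169 eV). Eliminate chips with thiolate as well. Do not report corrected loadings for eliminated chips.
4. Compute total sulfur × the 164 eV fraction for the others, and use the concentration at the start of the level region. Repeat readings near the detection limit.
5. Age that coating under service conditions, such as a week in phosphate-buffered saline at 37 °C, and check that thickness and thiol remain.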